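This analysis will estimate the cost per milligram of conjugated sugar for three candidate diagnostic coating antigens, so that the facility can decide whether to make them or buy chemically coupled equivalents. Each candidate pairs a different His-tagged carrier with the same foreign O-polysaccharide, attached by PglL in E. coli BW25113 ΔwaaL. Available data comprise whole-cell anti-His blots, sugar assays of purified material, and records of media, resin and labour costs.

Costs will be calculated only after the production host has been chosen. Dividing current spending by current yield would treat that yield as fixed. However, K-12 retains O-antigen genes despite making no O-antigen, and in some systems they suppress glycosylation even after waaL is removed. The yield penalty can be about an order of magnitude, enough to reverse a decision to buy.

1. **Establish the baseline.** We will record the native O-antigen genes present and measure each candidate in the existing host. Conversion is G/(G+U), with G the background-corrected intensity of the entire ladder and U that of unmodified carrier on an unsaturated blot. Glycan-specific serum and a culture lacking PglL will verify the ladder. Figures from other hosts will not be substituted.

2. **Confirm synthesis.** A ligase-positive strain carrying the cluster will be immunostained. A positive result demonstrates polysaccharide production only.

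3. **Decide whether to alter the host.** High conversion is possible with the native genes intact, and in that event the existing strain will be costed. If conversion is low, wbbH through wbbL will be deleted by Lambda Red recombination with marker excision, before any process optimisation. Initiation and precursor genes, including wecA, will be preserved.

4. **Run matched cultures.** Both strains will carry identical plasmids and receive 1 mM IPTG at OD600 0.6-0.8, followed by 10-12 hours at 30 °C.

5. **Select on recovered product.** Purified conjugate sugar per litre will determine the choice, because conversion can increase merely through reduced carrier expression. Persistently low conversion will prompt a review of glycan supply and expression balance.

6. **Calculate cost.** Total cost per litre, with columns sized from the selected host's pilot, will be divided by milligrams of conjugated sugar per litre.

No improvement will be assumed in the budget. Evidence covers few glycan and carrier combinations, the mechanism is unresolved, and deletion could reduce output if the foreign pathway uses one of the removed enzymes.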